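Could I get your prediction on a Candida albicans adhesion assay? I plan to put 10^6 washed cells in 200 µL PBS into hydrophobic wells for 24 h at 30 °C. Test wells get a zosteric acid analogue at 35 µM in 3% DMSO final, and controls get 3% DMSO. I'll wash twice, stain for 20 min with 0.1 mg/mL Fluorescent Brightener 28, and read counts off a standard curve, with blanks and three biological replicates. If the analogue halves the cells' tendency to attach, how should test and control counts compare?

Let's start with what happens in the well. The cells settle within hours, and in PBS they have almost nothing to grow on, so we are mainly counting the original cells that hold on through two washes. The brightener stains their walls, and the standard curve converts that signal to a count.

We might wonder about the DMSO, since 3% could alter membranes or adhesion somewhat. But both sets of wells contain the same amount, so its own effect is already in our baseline. To spoil the comparison, it would have to nearly abolish attachment or interact strongly with the analogue. Candida generally tolerates this concentration, so neither is likely.

Next we should ask whether the surface fills up, because surplus cells could hide a drop in stickiness. Assuming a 96-well plate, we have about 0.32 cm² of floor. At roughly 20 µm² per yeast cell, a million cells cover about 0.2 cm². That is fairly crowded, but below a full monolayer even before washing, so we don't have the large excess needed to mask a twofold effect.

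We also have a long incubation. If the analogue only slowed attachment, and nearly every cell eventually stuck, the test wells could catch up by 24 hours. That requires attachment to approach completion, whereas washing usually removes a substantial share of starved yeast. We can see where we stand by comparing the control count with the million cells added.

So we should expect the test wells to give about half the control count after blank subtraction, within the linear range of the curve. If controls retain 200,000 cells, for example, test wells should retain roughly 100,000. We can credit that difference to the analogue, since the solvent is matched.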